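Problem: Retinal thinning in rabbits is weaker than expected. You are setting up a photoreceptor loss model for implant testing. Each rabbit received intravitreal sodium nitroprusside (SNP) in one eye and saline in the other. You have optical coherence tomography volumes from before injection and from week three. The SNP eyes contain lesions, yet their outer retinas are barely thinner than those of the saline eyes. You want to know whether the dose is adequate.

Most people would raise the dose. Before doing so, open the saline eyes' scans. In ground squirrels, damaging SNP doses can also injure the opposite eye, and two thinned retinas differ little. The evidence is limited and does not establish this in rabbits, so test it in yours.

1. For every eye, calculate loss as 1 − week-three thickness/baseline thickness, using several registered locations because damage can be patchy.
2. Obtain the same measurements from matched rabbits given saline in both eyes. In the next cohort, assign these controls at random.
3. Subtract the controls' mean loss from the SNP eyes' mean loss, counting each rabbit once. Judge the dose by this value.
4. Repeat that subtraction for the treated rabbits' saline eyes. Have a masked grader count eyes with disrupted outer bands.

Do not subtract the opposite eye's change from the SNP eye's change, since that could remove real drug damage. Until controls are available, report each eye's change from baseline and describe the between-eye difference as a possible underestimate.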